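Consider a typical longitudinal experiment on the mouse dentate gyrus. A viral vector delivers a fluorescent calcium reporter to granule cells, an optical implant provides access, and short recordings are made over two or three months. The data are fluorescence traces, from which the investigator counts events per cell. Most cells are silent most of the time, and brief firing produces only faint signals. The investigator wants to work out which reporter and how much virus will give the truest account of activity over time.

Use GCaMP6f at the lowest dose that yields usable traces, and put seizure risk ahead of sensitivity. The reason follows from what a trace contains.

Roughly, observed event rate = true event rate × probability of detection. Picking the most sensitive reporter improves the second factor and assumes that the first stays fixed. But the reporter binds calcium inside the cell, and strong expression of a slow one can raise granule cell excitability, possibly through buffering. Because these cells restrain input to the hippocampus, GCaMP6s or jGCaMP8s can end up causing generalized seizures. GCaMP6f loses small events but rarely does this. Each remaining step follows from that dependence.

1. The disturbance depends on expression, so titrate the virus in implanted animals for as long as the real experiment will last. Never skip this with a slow reporter. A fiftyfold dilution of GCaMP6s may remove most seizures, but its image quality needs testing.
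2. Different promoters can all load granule cells heavily, so treat none, including synapsin, as a guarantee.
3. Seizures tend to gather in weeks 6–8 and fade, and may begin in weeks 2–4 with fibers. Checks at the two ends can miss them, so obtain 24–48 hours of EEG, EMG and video weekly in pilots and GFP controls.
4. Long records need screening. Measure 19–23 Hz power over 5-second windows at 2-second steps, mark values more than 2–3 standard deviations above baseline, and verify them visually.
5. Seizures recruit many cells together, so search the summed fluorescence for a gradual build-up, steep rise, extended plateau and decay. Short movies only supplement EEG.
6. Drifting excitability can resemble learning, so use untrained controls matched for time since injection. Disclose affected animals and treat their data separately.

This argument rests on limited evidence, with promoter, serotype and titer not fully separated. GCaMP6f is not proven harmless, so monitor it too.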